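A biochemist would ordinarily take matching heat tolerance to mean that a variant protein is as stable as the original. However, two proteins that match in dilute solution can differ in concentrated Ficoll, a polymer used to mimic packed cytoplasm. Crowding probably exposes faults in folding and association.

Stroke models pose a related problem. An artery blocked with bare thread mostly reopens on withdrawal, probably leaving an antiplatelet drug little to act on. Collagen on the thread produces a lasting, treatable loss of flow. In both fields, simplification removes a condition on which the effect depends.

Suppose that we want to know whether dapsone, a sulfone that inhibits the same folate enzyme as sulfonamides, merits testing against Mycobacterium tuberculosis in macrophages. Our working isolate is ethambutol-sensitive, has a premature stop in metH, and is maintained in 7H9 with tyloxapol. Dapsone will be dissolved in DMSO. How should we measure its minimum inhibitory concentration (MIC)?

We are again predicting behaviour inside cells from a test outside them, so activity that needs a cellular ingredient may go unseen. The broth is our dilute solution or bare thread, and vitamin B12 is our Ficoll or collagen. Host cells appear to furnish it, whereas 7H9 has none. B12 turns off the reserve methionine synthase MetE, leaving MetH-defective bacteria with trapped folate and much greater sulfonamide susceptibility. Dapsone's shared target gives reason to suspect that broth would undersell it too.

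Run dapsone dilutions without B12, with 1 µM light-protected cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Use about 10,000 washed cells per well and read after seven days at 37°C, accepting MICs only where drug-free wells grow. Sensitisation that survives methionine would argue against mere starvation. Test a MetH-intact strain in all three media, and require activity against it before making any claim about tuberculosis generally.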